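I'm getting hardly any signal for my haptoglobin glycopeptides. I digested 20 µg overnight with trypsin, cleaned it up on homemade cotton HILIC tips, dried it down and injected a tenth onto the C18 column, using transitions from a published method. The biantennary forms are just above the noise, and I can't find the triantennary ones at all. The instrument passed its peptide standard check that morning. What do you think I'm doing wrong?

My best bet is that you're losing them on the cotton. Inject about 0.5 µg of digest without HILIC, desalted if necessary, alongside equivalent amounts of eluate and dried, redissolved flow-through and washes. Monitor an ordinary haptoglobin peptide too.

1. If the unenriched digest looks better, fix the cleanup. Too much water prevents binding, so load in about 85% acetonitrile, pipette up and down 20 times, wash with 85% acetonitrile containing 1% TFA, and elute in water. Try 5 µg per tip to avoid overloading. Dry without heat and redissolve in 0.1% aqueous formic acid.

2. If ordinary peptides are strong but glycopeptides are weak everywhere, suspect the method, which a peptide check doesn't test. Run unscheduled, check 3+ to 5+ precursors, soften the source and optimize collision energy using m/z 204.1 and 366.1. Confirm that the paper used your protease and alkylation. Trypsin leaves two haptoglobin sites on one peptide, so many methods add Glu-C.

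3. If ordinary peptides are also weak before cleanup, repeat the digest. Denature, reduce with 10 mM DTT, alkylate with 25 mM iodoacetamide and use fresh trypsin at 1:20.

Triantennary forms are usually less abundant, so optimize on the biantennary ones first. If your haptoglobin is purified, you can probably skip HILIC altogether.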